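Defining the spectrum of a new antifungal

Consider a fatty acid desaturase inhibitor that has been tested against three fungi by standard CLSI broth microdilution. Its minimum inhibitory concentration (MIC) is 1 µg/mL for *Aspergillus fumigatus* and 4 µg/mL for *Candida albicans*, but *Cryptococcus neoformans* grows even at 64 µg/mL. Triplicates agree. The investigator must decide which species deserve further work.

Retest *Cryptococcus* in 5% CO2 before excluding it. Air holds about 0.04% CO2, far below tissue levels, and can conceal the activity of membrane-directed compounds against this yeast. Inoculate two identical plates from one suspension. Incubate one in air and one in 5% CO2, both at 35°C for 72 hours, and read each against its own well-grown, drug-free control. Divide the air MIC by the CO2 MIC, trusting reproducible ratios of four or more. Retain the species if its CO2 MIC approaches the *Aspergillus* value. Evidence covers few compounds, so measure each one.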